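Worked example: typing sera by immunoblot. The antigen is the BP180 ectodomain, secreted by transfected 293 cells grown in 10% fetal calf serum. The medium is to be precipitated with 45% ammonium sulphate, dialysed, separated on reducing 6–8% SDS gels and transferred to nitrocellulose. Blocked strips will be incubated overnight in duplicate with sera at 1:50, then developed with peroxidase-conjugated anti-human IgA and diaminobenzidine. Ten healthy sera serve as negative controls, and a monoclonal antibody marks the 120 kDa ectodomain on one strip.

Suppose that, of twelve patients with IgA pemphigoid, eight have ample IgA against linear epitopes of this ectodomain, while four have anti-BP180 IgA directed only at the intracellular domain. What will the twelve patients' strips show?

Let's start with what reaches a strip. Medium with 10% fetal calf serum holds roughly 4 mg of protein per ml, against perhaps 1 µg of ectodomain. The 45% cut should bring down the large collagenous ectodomain while leaving most albumin dissolved, so we keep roughly 0.5 mg of bulk protein per ml of medium. Loading about 30 µg per strip then gives us some tens of nanograms of antigen. Diaminobenzidine needs roughly a nanogram or a few, so we have room to spare without overloading the gel.

Contaminants still outweigh antigen several hundredfold, so could IgA against calf or 293 proteins fool us? Some people do have antibodies to bovine proteins, but a false positive needs a distinct band at the very position marked by the monoclonal. The main reduced contaminants, such as residual albumin near 66 kDa and alpha-2-macroglobulin near 180 kDa, run elsewhere. Reactivity of this kind should also turn up among our ten healthy sera. We might see stray bands, but a convincing patient-specific mimic at 120 kDa is unlikely.

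Could IgG occupy the epitopes before IgA gets there? Total IgG exceeds IgA about fivefold, but only IgG against the same sites competes, and it would have to cover nearly all of them. With ample specific IgA, still plausibly tens of nanograms per ml or more at 1:50, and a whole night to bind, that is unlikely to erase a band. Reduction and SDS also leave linear epitopes available.

So we expect eight patients to show a brown 120 kDa band on both duplicate strips, aligned with the monoclonal's band and varying in strength with titre. The other four should lack that band, like the healthy controls, because the secreted antigen contains no intracellular domain. Their anti-BP180 IgA would need full-length protein or an intracellular fragment to be detected.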